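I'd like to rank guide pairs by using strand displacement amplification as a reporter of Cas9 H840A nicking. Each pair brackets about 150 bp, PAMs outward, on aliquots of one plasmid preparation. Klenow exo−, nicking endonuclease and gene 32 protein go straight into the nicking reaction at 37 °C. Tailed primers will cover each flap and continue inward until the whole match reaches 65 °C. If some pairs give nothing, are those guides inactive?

Uneven template quality would ordinarily be the first suspect, but all your reactions draw on one preparation.

Notice, though, that the enzyme under test remains on the DNA that your reporter must copy. A lingering protein can block synthesis, making the signal depend on whether incomplete copies can be primed again.

Klenow probably stops at the border of the opposing Cas9, so the next primer can use only its 3′ overhang beyond the flap, with gene 32 protein weakening its grip. Your design rule gives the shortest overhangs to the most GC-rich flaps. Excellent guides could therefore score zero, and you might even infer that GC content impairs nicking.

Before interpreting any blank, size the primers by the overhang alone. Start counting just past the protospacer's PAM-distal end, and add bases, typically 15–25, until that stretch has a nearest-neighbor Tm above the empirical cutoff of 50 °C. Aim for similar values throughout the panel. Leave every flap segment at about 16 bases, even though their Tm values will differ, because anywhere from 40 to 56 °C serves.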